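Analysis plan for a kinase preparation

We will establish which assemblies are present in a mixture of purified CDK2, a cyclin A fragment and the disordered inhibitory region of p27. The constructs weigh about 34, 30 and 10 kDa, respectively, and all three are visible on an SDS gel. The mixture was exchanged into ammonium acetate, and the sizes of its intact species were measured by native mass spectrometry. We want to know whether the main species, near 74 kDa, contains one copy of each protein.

Species will be assigned by summing subunit masses.

That approach would be unsafe if 74 kDa were a position on a native gel. There, a disordered subunit can greatly slow its complex, while its self-oligomers can overlap unrelated bands. We would then need to measure where each component and each reconstituted complex migrates. Our value comes from mass spectrometry, however, where an extended shape can change the charge states but does not change the calculated mass. Migration standards are unnecessary.

1. We will deconvolve each charge-state series to obtain its neutral mass.
2. We will list combinations of the exact construct masses, including tags and known modifications, and allowing free subunits and multiple copies.
3. We will accept combinations that fit within instrument error, allowing for residual adducts, and flag any ambiguous peak.

If only one copy of each fits the main peak, we will report the ternary complex. Preservation of complexes during ionization varies between laboratories, so the analyst should check the usual instrument control before reporting.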